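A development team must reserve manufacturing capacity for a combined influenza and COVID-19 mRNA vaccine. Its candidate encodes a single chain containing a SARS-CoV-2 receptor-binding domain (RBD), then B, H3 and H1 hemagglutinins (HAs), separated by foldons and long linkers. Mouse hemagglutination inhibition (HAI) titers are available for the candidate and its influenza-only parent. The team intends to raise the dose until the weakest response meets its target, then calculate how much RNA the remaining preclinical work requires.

HAI titers from a fusion vaccine reflect each antigen's place in the chain as well as the dose. In particular, a domain preceding B HA can weaken the B response and sometimes its neighbor's.

Question 1. Why might the team order too much RNA?

Answer. It could be using extra dose to offset an avoidable loss caused by the leading RBD. Foldons and long linkers do not remove that risk, and more RNA may not overcome it.

Question 2. What should it calculate first?

Answer. For every strain at matched doses, it should find 2^d and its confidence interval, with d equal to the candidate's mean log2 titer minus the parent's. Ratios clearly below one for B, and perhaps H3, would fit a position effect.

Question 3. Which construct should determine the reservation?

Answer. The team should build B, H3, H1, RBD, with B immediately following the signal peptide, verify intact secretion and repeat dose finding beside the parent. If potency still suffers, it should budget for a separate RBD mRNA. The narrow mouse evidence supplies no correction factor for the old titers and no human dose.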